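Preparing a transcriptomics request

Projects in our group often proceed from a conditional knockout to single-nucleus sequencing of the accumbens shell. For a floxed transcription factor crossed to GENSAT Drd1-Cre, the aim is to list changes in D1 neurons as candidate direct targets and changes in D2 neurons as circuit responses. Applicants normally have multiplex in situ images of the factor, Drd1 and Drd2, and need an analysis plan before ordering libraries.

1. Verify that D2 neurons still express the factor, using Cre-negative mice as the standard. This Cre line can take a floxed transcript out of most shell D2 cells, so apparent circuit responses could be direct effects.

2. Stain germline nulls alongside both genotypes. Even a deletion-directed probe may mark roughly one null cell in five, which could be mistaken for sparing.

3. Review probe coordinates and amplify across the deletion by RT-PCR, because shortened transcripts may still hybridize.

4. Lock intensity and dot thresholds using controls and nulls, then mask genotypes so that scoring stays impartial.

5. Calculate (conditional − null) / (control − null) from each population's positive fractions. The planned labels require retention near zero in D1 and near one in D2.

6. If both are depleted, analyze the experiment as loss in both populations, or switch to a validated adult D1 deletion. Otherwise, the gene lists will be misinterpreted.

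7. Recheck every new cross, because evidence for this loss is sparse and other alleles or founders may be selective.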